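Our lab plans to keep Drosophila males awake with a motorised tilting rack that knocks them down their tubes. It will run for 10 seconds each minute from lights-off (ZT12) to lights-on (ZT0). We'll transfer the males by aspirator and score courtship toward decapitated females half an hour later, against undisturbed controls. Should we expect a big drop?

**Best answer:** Since you aspirate, the familiar problem of anaesthetic just before an assay doesn't arise.

The part to question is the one-night window with a readout at daybreak. However wakefulness is enforced, its behavioural cost may depend on how long it lasts and when you look, so a flat result can belong to the timetable alone.

With shakers, ZT12-ZT0 barely changes male courtship, ZT16-ZT4 lowers it, and 16 hours lowers it drastically. Dawn alertness is a possible but untested explanation. I suspect that your rack will also show little, and that you might blame a perfectly good machine, but this needs checking on your device.

Keep your overnight group and add ZT16-ZT4 and ZT12-ZT4, with undisturbed males at both test times. Look for rebound sleep in parallel flies. If the long window suppresses courtship, run ZT20-ZT4 at 20 seconds per minute, keeping the tilting speed unchanged. That gives as many knocks, ending at the same moment. Better courtship there would favour prolonged sleep loss, while an equal deficit would leave the knocking under suspicion.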